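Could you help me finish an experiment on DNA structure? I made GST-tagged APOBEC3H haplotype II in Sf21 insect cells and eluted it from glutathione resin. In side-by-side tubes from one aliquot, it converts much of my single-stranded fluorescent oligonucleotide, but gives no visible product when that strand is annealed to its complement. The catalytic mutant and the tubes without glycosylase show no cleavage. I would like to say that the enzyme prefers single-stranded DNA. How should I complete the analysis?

Quantify the duplex against the single-stranded reaction from the same aliquot, because that pairing carries your conclusion. For each lane, subtract background and calculate product/(product + remaining substrate).

A blank from eluted APOBEC3H is suspect when the preparation might have lost its activity altogether. That can happen to the haplotype I GST fusion from insect cells, which is why it is assayed on freshly washed beads. Your eluate deaminates single-stranded DNA in the neighbouring tube, so it plainly survived purification. Carry on with soluble protein.

1. Confirm on a native gel that annealing is complete, with little spare complementary strand to compete for enzyme.
2. Process a uracil-containing duplex to show that your glycosylase and alkali steps would reveal product in that material.
3. Repeat the paired reactions at several times, keeping enzyme and labelled DNA concentrations equal and retaining both negative controls.

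If those checks hold, report a preference for single-stranded DNA, and describe duplex deamination as below your detection limit under these conditions.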